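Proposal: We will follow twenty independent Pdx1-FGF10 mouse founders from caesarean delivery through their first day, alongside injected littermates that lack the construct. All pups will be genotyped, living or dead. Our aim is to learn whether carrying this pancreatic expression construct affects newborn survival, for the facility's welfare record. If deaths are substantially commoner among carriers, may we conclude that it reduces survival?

Review: An insertion that disrupts an essential gene is the obvious objection, but it would not recur across many independent founders.

I also considered the description "pancreatic". A promoter can work in cells that its original mapping missed, and their effects then get attributed to the advertised organ. Indeed, Pdx1-driven FGF10 malforms the lung in about half of founders, sometimes in a single lobe, probably by sustaining progenitors with fleeting Pdx1 activity.

That misleads only when a conclusion assigns an effect to a tissue. Yours concerns carrying the construct, and a death caused by its expression in lung counts just as much as any other. Examining the lobes could not change that answer. Compare survival by genotype as proposed, and record a clear excess of deaths as an effect of the construct.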